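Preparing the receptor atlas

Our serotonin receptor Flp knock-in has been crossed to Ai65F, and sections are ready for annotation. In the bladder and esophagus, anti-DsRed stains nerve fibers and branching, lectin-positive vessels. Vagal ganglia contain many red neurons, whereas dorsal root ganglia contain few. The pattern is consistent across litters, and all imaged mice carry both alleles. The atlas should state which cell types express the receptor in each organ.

1. Image every atlas organ from reporter-only mice, matching copy number, staining and exposure. Ai65F can reproducibly label bladder, gut and tracheal vessels without Flp, and one clean organ cannot vouch for another.

2. Mark the vessels as probable background until then. Anti-DsRed confirms the protein without showing what switched it on.

3. Score fibers and vessels separately, and omit labeling common to both genotypes. Claiming receptor expression in those cells requires independent evidence, such as in situ hybridization.

4. Reserve developmental explanations for labeling that needs Flp. This includes vessels if our controls are clean, since the background pattern rests on limited observations.

5. Test agonist responses in red and unlabeled neurons from each ganglion type. Red responders divided by all red cells gives predictive value. Red responders divided by all responders gives sensitivity. Good vagal coverage can coexist with missing most dorsal root responders.

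6. If coverage is poor, repeat the assay in intact ganglia to exclude culture artifacts, and try another reporter. Equally sparse labeling points to the driver.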